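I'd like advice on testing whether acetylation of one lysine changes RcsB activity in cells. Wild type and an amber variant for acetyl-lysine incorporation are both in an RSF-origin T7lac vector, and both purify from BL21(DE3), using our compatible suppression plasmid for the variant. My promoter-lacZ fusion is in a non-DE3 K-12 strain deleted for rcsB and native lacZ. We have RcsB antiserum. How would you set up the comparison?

Most people would begin by moving both genes behind an arabinose or tac promoter, expecting nothing but a fixed leak from T7lac in this host. Yet a high-copy T7lac plasmid can respond to IPTG and exceed a regulator's native abundance with no T7 polymerase present. Test your current constructs first.

1. Introduce them into the reporter strain, keeping the suppression plasmid and supplements the same for both.
2. Grow each at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG to OD600 0.6.
3. Immunoblot against total protein, including the rcsB-positive parent as a native reference.
4. Pick a separate dose for each construct so that the full-length bands match. Wild type may need only around 10 µM, whereas inefficient suppression can push the variant toward the top of the range.
5. Measure β-galactosidase at those doses, each with an empty-vector control.

Using one dose for both could make poor yield look like an effect of acetylation. An early amber codon may give no band at all, and then you cannot interpret activity. This approach has not been widely validated, so subclone if wild type proves undetectable or uninducible.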